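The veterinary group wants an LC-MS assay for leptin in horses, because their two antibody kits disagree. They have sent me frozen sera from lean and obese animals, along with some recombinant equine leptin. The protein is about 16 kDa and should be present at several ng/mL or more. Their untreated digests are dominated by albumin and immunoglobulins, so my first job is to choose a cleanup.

My habit would be to dilute in PBS and add acetonitrile to a mild 50%, but that leaves too much albumin dissolved. Simply raising the solvent would not rescue it, because the added salt makes small proteins precipitate earlier, alongside the albumin. I need water as the diluent and about 60% acetonitrile. That also partly unfolds carrier proteins, so I have no reason to add urea.

I will combine 100 µL each of serum and water, mix in 300 µL of acetonitrile, and sonicate for 10 minutes in a 20 °C bath. After 10 minutes at 12,000 × g, I will dry the supernatant under vacuum. The leanest animals may need an extra size-exclusion step.

I cannot assume this transfers to horses. On a spiked pool, I will step from 45% to 70% by fives, staining for albumin and blotting for leptin in both fractions. I want the lowest percentage that separates them, with more water as my fallback. Recombinant leptin added before versus after precipitation will give me the recovery.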